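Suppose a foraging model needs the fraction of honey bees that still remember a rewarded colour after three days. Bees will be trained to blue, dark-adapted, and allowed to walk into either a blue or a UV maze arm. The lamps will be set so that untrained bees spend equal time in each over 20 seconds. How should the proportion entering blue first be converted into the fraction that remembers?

Assume a fraction m remembers and chooses blue, while the rest choose it with probability b. The observed proportion is p = m + (1 − m)b, so m = (p − b)/(1 − b).

Time reflects both entering and staying, so equal times don't imply b = 1/2. Here UV loses initially and overtakes later, making b about 2/3. Assuming 1/2 would turn complete forgetting into one third remembering.

Therefore, calibrate on first entries within your test window, checking entries and the time course separately in fresh bees. Measure b in equally exposed, untrained controls on day three, and use that value to calculate m.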